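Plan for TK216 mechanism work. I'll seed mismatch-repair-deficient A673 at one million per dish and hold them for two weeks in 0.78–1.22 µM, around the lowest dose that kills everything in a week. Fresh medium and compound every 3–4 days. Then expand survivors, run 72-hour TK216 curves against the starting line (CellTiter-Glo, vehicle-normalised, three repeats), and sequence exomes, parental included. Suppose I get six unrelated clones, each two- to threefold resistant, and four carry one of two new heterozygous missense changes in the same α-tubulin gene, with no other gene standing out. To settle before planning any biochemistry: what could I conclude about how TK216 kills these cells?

Let's ask what separates our survivors from the starting line besides a change in the drug's target. They have endured two weeks of selection, so we might have enriched for efflux or reluctance to die, and they may grow at a different rate, which vehicle normalisation does not fully cancel in a 72-hour ATP assay. Any of these could give a twofold shift. But to explain our result, they would also have to account for four independent clones converging on one α-tubulin gene. General resistance gives us no reason to expect that, although it could explain the other two clones. Doubling times and an unrelated cytotoxic drug would check it cheaply.

Our clones also carry many passenger mutations, and subtracting a bulk parental exome won't remove rare pre-existing variants. If the four were siblings, we would be overcounting. They are unrelated, though, with two different substitutions in one gene and no competing gene, so chance is a poor explanation. Heterozygosity and modest resistance fit well: a dominant allele alters only part of the tubulin pool, and we selected just around the lethal dose.

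The remaining issue is what the substitutions do. They could weaken drug binding, or they could change microtubule stability enough to offset the drug. Both are realistic, so we cannot assign a binding site, but both put microtubules at the centre of the killing.

We could therefore conclude that there is strong genetic evidence that TK216 kills these cells by acting on microtubules, with tubulin the likeliest direct target, rather than primarily through its proposed target, EWS-FLI1. Knocking each change into parental cells would establish that it is sufficient for resistance. Tubulin polymerisation and binding assays are then the right biochemistry to test direct action.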